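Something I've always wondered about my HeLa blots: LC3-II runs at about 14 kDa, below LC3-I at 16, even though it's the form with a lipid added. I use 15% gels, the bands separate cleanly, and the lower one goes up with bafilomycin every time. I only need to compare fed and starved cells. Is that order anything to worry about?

No, that order is exactly right. LC3-II is slightly heavier, but the attached phosphatidylethanolamine makes it more hydrophobic, and it is thought to run faster because it binds more SDS. Clean bands at about 16 and 14 kDa, with the lower one rising in bafilomycin, mean your assay is working.

For the fed and starved comparison, I'd keep your gels and do the following:

1. Run four conditions: fed and starved, each with bafilomycin or vehicle. Starvation speeds up both production and destruction of LC3-II, so its level alone can rise, fall or stay put.

2. Wash twice and starve in EBSS for two hours, with 100 nM bafilomycin present throughout in the treated wells. Use cells at about 70% confluence and give the fed ones fresh complete medium, since crowding and spent medium raise basal autophagy.

3. Load 15 to 20 µg per lane, with all four conditions on one gel. Use fresh lysates or freeze aliquots already boiled in sample buffer, because LC3 tolerates repeated thawing poorly.

4. Normalise LC3-II to total protein or actin, using an exposure in which the bafilomycin lanes aren't saturated. Avoid the LC3-II to LC3-I ratio, since antibodies recognise the two forms unequally.

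5. Subtract the vehicle value from the bafilomycin value for each medium, across at least three independent experiments. A larger difference in starved cells indicates increased flux. If the effect is small, try four hours.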